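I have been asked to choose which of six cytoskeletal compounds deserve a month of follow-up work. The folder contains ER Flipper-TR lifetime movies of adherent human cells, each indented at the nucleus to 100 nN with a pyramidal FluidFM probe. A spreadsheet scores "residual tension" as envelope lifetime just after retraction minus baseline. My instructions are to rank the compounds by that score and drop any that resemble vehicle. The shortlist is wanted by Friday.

The score assumes that whatever remains after retraction is left over from the push. But these were pyramids, pressed deep. Their exit probably strains the cell a second time, so I expect envelope and ER lifetimes to top the values in contact. I could be ranking responses to tip removal. Worse, pyramids can mask the effect of actin disruption, so I could discard an active compound.

First I'll reanalyze the movies, with separate masks for envelope, ER and contact site. I'll run a two-exponential reconvolution, pin the short component within each image and work with the long one. Then I'll split the score for every cell and region. Loading is the indented value less baseline, and withdrawal is the earliest retracted value less the final one in contact. Wherever withdrawal is positive, a passive relaxation fit is out.

What the shortlist really needs is a rerun with sharpened cylinders. I'll request a 1 µm aperture, a 50° bevel and stiffness close to our pyramids. They should focus tension at the contact, spare more of the ER, and give a flat or slightly falling signal on exit. That is my best chance of seeing drug differences.

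I'll need a force series first, approaching at 1 µm/s. I anticipate puncture at about 10–50 nN with cylinders, perhaps with an envelope dip, against 50–100 nN with pyramids, perhaps without one. At 150 nN I'll assume penetration.

Every cell gets the same hold and retraction speed. Frames of 18–40 seconds will do, covering baseline, the entire hold, immediate withdrawal and about five minutes afterward. I also need untouched cells for drift and cells left indented for the same total time for creep. I'll believe a withdrawal rise only if it beats both, and even then I am measuring lipid packing and inferring stress.

The basis for all this is slim and our line could differ, so a pilot must establish how large and lasting the rise is. On Friday I'll send the reanalysis and recommend keeping all six until each has been compared with vehicle using cylinders.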